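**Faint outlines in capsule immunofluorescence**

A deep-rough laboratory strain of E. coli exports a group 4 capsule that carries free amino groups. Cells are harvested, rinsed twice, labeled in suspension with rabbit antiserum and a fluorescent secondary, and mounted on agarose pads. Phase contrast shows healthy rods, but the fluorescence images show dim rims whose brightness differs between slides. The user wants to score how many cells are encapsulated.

**Likely cause:** This capsule has no LPS anchor and probably comes away during rinsing and labeling. Scoring these slides could count encapsulated cells as bare, and longer exposures cannot recover lost material.

**Remedy:** Fix the cells before their first rinse. Pellet the culture once, gently, and resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin (about 0.2% formaldehyde). Leave out Tris, glycine and BSA, which consume fixative. Agitate overnight at room temperature, then wash, label and mount. Adding fixative at mounting is too late.

Although formaldehyde reacts with amino groups, polyclonal binding can survive. The same reaction probably ties the chains to each other and to surface proteins.

**Verification:** Support for this treatment comes from a single polymer, so image live and fixed portions of several cultures at identical exposure. Include a polymer-negative strain and preimmune serum with both. Adopt fixation if rims become brighter and more consistent while controls remain dark. If they fade, shorten it. Dim live cells alone never establish that capsule is missing.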